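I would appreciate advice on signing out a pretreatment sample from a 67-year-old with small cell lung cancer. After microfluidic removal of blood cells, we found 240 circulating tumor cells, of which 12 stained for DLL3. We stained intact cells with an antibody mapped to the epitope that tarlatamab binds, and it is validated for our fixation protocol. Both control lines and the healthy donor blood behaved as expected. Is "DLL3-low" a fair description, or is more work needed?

Yes, that description is fair. I would hesitate over plentiful negative cells if you had used an antibody to the cytoplasmic tail, because a splice variant might lose that epitope and still bind the drug. Your antibody recognizes the same site as tarlatamab, so that mismatch is absent. You do not need another domain stain or transcript sequencing.

Finish the report as you normally would. Confirm that the positivity threshold came from the donor blood and that your count included DLL3-only cells lacking leukocyte markers. Then divide positive cells by all tumor cells, which gives 12/240, or 5%. That is well below the provisional 25% cutoff, although any cutoff needs validation with your own antibody before it is used to predict benefit.

I would write, "Surface DLL3 was detected at the tarlatamab-binding epitope on 5% of sampled circulating tumor cells, consistent with low expression."

Add that very faint expression can escape detection and that blood may not represent every tumor site. The finding is unfavorable on average, but the oncologist should not rule out treatment on it alone.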